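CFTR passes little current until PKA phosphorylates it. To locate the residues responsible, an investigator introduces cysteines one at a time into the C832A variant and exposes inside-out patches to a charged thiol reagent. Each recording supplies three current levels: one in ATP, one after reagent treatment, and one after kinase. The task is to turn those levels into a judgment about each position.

Begin with the leak-subtracted current, I₀ = N × i × p, where N is channel number, i is unitary current and p is open probability. Measure it for at least three minutes in 1 mM ATP.

Next apply MTSET to a plateau, starting at 50 µM and checking whether more adds anything, then wash in ATP. Let b represent its effect on the background and s its effect through the new cysteine. Assuming independence, I₁ = b × s × I₀, so

F = I₁/I₀ = b × s.

Crediting any lasting rise to the new cysteine amounts to setting b = 1. However, C832A retains native cysteines, and b is about two to three with or without PKA. A wash-resistant tripling is therefore expected even if the site is never labeled.

The decisive step is to obtain b by treating the parent identically. Then s = F(mutant)/F(parent), and a site is responsive only when its F significantly exceeds the parent's. Such sites run around ten- to twentyfold, though that is no threshold.

The same division rules out MTSES. At 50 µM it inhibits the parent strongly and irreversibly, making b small and the quotient unreliable. Aspartate or glutamate substitutions can probe negative charge, with their own validation.

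Finally, add 75 nM PKA and measure the plateau, I₂. Both I₁ and I₂ contain the background gain, so it roughly cancels in

A = I₁/I₂.

Report this activated fraction alongside F, which becomes noisy when I₀ is tiny.

If s reflects relief of inhibition, it should approach one in separate patches given PKA first, although that outcome cannot exclude direct stimulation. Because s describes an adduct, test the native side chain with alanine and mimic the adduct with lysine, without assuming charge is the cause.

Evidence for these background effects is limited and laboratories differ, so determine b for both reagents under your conditions.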